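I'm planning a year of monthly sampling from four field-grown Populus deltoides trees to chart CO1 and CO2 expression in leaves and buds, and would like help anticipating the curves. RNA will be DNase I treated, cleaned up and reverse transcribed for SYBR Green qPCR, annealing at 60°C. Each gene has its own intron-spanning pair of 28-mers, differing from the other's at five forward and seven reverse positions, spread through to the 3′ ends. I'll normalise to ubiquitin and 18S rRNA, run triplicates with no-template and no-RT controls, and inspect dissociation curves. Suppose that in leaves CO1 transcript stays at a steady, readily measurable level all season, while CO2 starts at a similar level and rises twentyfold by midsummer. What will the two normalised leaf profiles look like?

The important detail is where the primer differences lie. CO1 and CO2 are similar genes, so it is natural to wonder whether each pair could amplify the other's cDNA, letting the summer rise in CO2 leak into the CO1 curve. Your pairs differ at five and seven of 28 positions, however, and those differences extend to the 3′ ends, where the polymerase is least tolerant of mismatches. At 60°C, each primer should bind the wrong template weakly and extend from it poorly, and both must succeed to make an amplifiable product.

Consider how much leakage would matter. At the midsummer peak, CO2 is about twenty times as abundant as CO1. The CO1 assay would need to detect CO2 at roughly 5% of its proper sensitivity to double the apparent CO1 level, or 1% to raise it by a fifth. Twelve mismatches, including those at the 3′ ends, should put cross-amplification far below either figure. A twentyfold excess is too small to overcome that discrimination, so the profiles should follow their own transcripts.

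The normalised CO1 curve will be essentially flat through the leaf season, with ordinary scatter among trees and sampling dates. The CO2 curve will start at a similar level and climb to about twenty times its starting value by midsummer. With near-perfect amplification efficiency, that means its reference-corrected Cq will fall by about 4.3 cycles, while that of CO1 barely moves. Each assay should give a single melting peak, with the no-template and no-RT controls negative or very late.

Average the technical triplicates, treat the four trees as your biological replicates, and plot each gene relative to its first leaf sample. You should see CO1 holding near 1 and CO2 rising to about 20.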